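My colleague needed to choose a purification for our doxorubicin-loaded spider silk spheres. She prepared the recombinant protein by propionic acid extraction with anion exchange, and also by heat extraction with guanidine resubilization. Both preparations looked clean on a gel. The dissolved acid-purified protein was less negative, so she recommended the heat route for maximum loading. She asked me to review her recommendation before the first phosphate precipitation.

She may be discarding the better carrier. Assembly can reverse the ranking, leaving acid-route spheres about twice as negative and holding over half again as much doxorubicin. That expectation is preliminary, so she should make both kinds and read their zeta potentials in 10 mM NaCl. She should then soak 1 mg of each overnight in 1 ml of 25 µg/ml drug and choose by the amount removed per milligram. Reprocessing the acid stock through guanidine thiocyanate erases the size and texture differences, but whether its loading advantage survives is unknown.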